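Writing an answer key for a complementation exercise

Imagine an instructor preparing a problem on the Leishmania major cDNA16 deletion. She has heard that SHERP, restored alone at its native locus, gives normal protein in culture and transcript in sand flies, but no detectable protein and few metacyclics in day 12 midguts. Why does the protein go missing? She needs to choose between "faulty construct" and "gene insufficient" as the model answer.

The cause is unknown. The construct may fail in the fly, or the parasites may stall before becoming metacyclics, the promastigotes that normally show SHERP. Missing protein could thus be either a cause or a consequence of the arrest, and neither proposed answer is justified. Students should learn that declaring insufficiency requires normal protein in gut-derived cells, stained beside an intact-locus add-back that does rescue. Culture protein and fly RNA cannot stand in for that observation. The key should read, "This construct did not rescue, and whether SHERP alone is sufficient is unresolved."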